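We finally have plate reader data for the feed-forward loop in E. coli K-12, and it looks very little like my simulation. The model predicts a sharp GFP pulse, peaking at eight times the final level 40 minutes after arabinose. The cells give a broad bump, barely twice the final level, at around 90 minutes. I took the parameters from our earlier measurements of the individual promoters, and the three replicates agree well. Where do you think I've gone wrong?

My best bet is that you are comparing a simulated pulse of promoter activity with accumulated GFP. Stable GFP has to mature and is removed only by growth, which makes a sharp pulse later, broader and smaller, just as you see.

Check this with the data you have. Subtract the medium blank and cell autofluorescence, smooth lightly, and calculate the time derivative of total fluorescence divided by OD. Compare that with the model's GFP production rate. Also pass your simulation through a maturation step and dilution at the measured growth rate. Maturation takes roughly 5 to 15 minutes for fast variants and considerably longer for slow ones. If the curves now agree, the circuit is fine.

If the model already includes the reporter, or a gap remains, I'd consider these in order:

- Induction may be slow or uneven. At subsaturating arabinose, cells switch on at different times, smearing the average pulse. Try 0.2% arabinose in glycerol medium without glucose, and run flow cytometry every 15 minutes to look for two populations. Check the strain too, since MG1655 consumes arabinose whereas BW25113 does not.
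- Repression may be weaker or later in the assembled circuit. Different copy numbers, ribosome binding sites or extra operators can invalidate the individual promoter measurements. Compare against a construct lacking functional repression, and if the final fold repression is below the prediction, raise repressor expression or lower the reporter's copy number.
- Growth may differ from your calibration conditions. Slower growth in a plate lengthens every timescale set by dilution. Use the measured rate, induce exponential cultures at an OD600 of about 0.05, and analyse only the exponential phase.

On the next plate, include the unrepressed control, a nonfluorescent strain and GFP driven directly by the arabinose promoter, reading every five minutes. That last control measures the combined uptake and reporter lag, so you can fix it in the model and refit only repression strength and threshold. If you need a sharp pulse in fluorescence itself, use a fast-maturing GFP with an ssrA degradation tag, accepting a dimmer signal.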